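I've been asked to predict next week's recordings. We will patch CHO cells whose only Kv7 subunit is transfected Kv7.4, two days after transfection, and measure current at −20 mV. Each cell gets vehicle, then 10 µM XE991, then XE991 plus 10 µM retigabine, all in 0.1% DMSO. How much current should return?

Solvent effects are the obvious worry, but DMSO is constant throughout.

I am, though, counting an inhibited protein as absent, and a large surviving pool would keep working. Kidney transporter protein does this, lingering for weeks after its gene is deleted and making the gene seem less important. Here, retigabine would boost the survivors, and I might blame another target.

That requires plenty of channels to escape. With Kv7.5-containing channels, about half the current can survive this XE991 dose, and retigabine can raise it past baseline. Labs disagree about that, so it needs checking by anyone using that subunit.

But my cells have only Kv7.4, which is blocked by over 80% and barely rescued. I'll predict a steep fall with little recovery, and record the three conditions as planned.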